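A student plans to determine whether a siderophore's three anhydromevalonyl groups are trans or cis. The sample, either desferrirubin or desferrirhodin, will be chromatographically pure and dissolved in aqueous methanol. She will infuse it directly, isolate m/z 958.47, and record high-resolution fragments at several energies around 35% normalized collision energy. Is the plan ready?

A contaminant sharing the isolation window is unlikely in a purified sample. The more basic question is whether isomers will fragment differently in the form chosen, since some forms conceal a difference that others show. For this pair, concealment occurs when iron is bound: the complexes give similar spectra, for reasons unknown.

Her precursor, however, is the protonated free ligand. The ferric complex would lie 52.91 Da higher, so there is no iron to remove, and she can proceed as written. A strong loss of internal hydroxyornithine (130.074 Da), with every acyl group retained, will identify the trans compound. A sparse spectrum dominated by consecutive acyl losses (112.052 Da each) will identify the cis compound.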